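A bleached patch around a leaf vein seems to prove that a plant passes RNA normally between cells. The RNA, made in the vein, silences a gene needed for greenness. Yet mutants with faulty cell-to-cell transport still bleach, probably because it also travels through sap and less affected channels. Seeing that a job got done tells us little about any one way of doing it.

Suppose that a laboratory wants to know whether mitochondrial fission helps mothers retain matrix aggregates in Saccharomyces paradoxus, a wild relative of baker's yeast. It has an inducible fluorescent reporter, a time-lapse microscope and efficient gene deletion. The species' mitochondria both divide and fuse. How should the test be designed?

A clean bud, like a pale patch, could come about in several ways. In baker's yeast, deleting the fission gene DNM1 leaves fusion to build nets, which concentrate aggregates and can mask or reverse the expected defect. The nets do for retention what sap probably does for the RNA. Whether the wild species behaves likewise is only a suspicion, but if so, fission would be wrongly dismissed.

To find out, delete DNM1 and see whether aggregates collect in nets. Then remove the fusion gene FZO1 from that strain, confirm tubular mitochondria, and use this double mutant as the main test. Also build dnm1Δ mgm1Δ to investigate remaining clustering through the matrix. If the lesson transfers, both should cluster aggregates more slowly and pass more to buds.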